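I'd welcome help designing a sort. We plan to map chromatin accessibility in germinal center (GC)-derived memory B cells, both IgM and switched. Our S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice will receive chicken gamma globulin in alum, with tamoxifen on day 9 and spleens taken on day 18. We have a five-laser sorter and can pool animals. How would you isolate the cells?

So far, your only evidence of where these cells came from is one gene's activity. Genes thought exclusive often turn up in other cell states, which then get mistaken for the target. Stains have this problem too: a fatty acid dye that is brightest in gut granules in growing worms mainly highlights fat droplets in certain newly dormant ones.

Your driver can also mark activated B cells heading straight into memory, so perhaps half your supposedly GC-derived chromatin would come from elsewhere. Experience varies between labs, so check yours.

Later tamoxifen can give much the same mixture. Isotype gating would lose your IgM target, and antigen bait may concentrate the unwanted cells. Separate them by division history, crossing in Vav-tTA and Col1a1-tetO-H2B-mCherry. Give 2 mg doxycycline intraperitoneally on day 6, followed by six days of 1 g/L in 5% sucrose water. Gate live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets. With each mouse's follicular cells defining high mCherry and its GC cells defining low, collect the low, predominantly GC-derived fraction before pooling.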